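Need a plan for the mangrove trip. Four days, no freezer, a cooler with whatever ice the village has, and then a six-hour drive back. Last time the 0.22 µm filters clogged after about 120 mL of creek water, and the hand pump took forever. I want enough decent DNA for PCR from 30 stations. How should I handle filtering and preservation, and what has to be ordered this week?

Filter on site through Sterivex cartridges and preserve them in DNA/RNA Shield, which keeps DNA stable at ambient temperature for the whole trip. Your 120 mL is usually plenty for bacterial PCR from mangrove water, so aim for 100 to 150 mL, stop when flow slows, and record the volume.

Replace the hand pump with 60 mL Luer-lock syringes driven by a caulking gun. Take two cartridges per station, collecting before anyone stirs up the mud. Push air through to expel the water, add about 2 mL of preservative, cap both ends and shake. Keep them bagged in the shaded cooler, run a clean water blank daily, and freeze on return. Extract the liquid too, because Shield lyses cells.

Longmire's buffer is a cheaper alternative, though it precipitates when cold and needs warming before extraction. For rare targets, pool extra cartridges or add a 5 µm prefilter, preserving that too because it holds the particle-attached bacteria.

This week, order 75 Sterivex units (0.22 µm), caps for both ends, 40 large syringes, small syringes for preservative, 250 mL of Shield, sterile collection bottles, gloves, bags and an extraction kit with inhibitor removal, such as ZymoBIOMICS. Try everything on muddy water before leaving. If PCR fails, dilute the extract tenfold first, since mangrove tannins are strong inhibitors.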